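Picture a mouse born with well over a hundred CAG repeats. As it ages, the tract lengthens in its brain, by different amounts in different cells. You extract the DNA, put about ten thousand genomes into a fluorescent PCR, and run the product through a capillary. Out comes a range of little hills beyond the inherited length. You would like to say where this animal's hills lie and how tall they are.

Amplify that DNA again, and the hills may move and change height. The evidence is still thin and the cause unsettled, but perhaps only a few of your ten thousand templates actually get copied early on. Reinjecting the product cannot expose this, because it contains the same descendants.

So run three to five independent PCRs for every animal, and more if they disagree badly. Normalize the traces, match their peaks, and report each peak's mean position and height, their standard deviations, and how many reactions showed it. Trust the hills that keep returning.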